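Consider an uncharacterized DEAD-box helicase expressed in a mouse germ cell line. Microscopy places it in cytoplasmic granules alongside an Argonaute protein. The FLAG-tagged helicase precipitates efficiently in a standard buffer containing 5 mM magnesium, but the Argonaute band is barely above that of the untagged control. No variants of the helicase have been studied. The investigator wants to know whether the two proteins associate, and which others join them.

DEAD-box helicases can release partners during ATP turnover. Because hydrolysis requires magnesium, chelation at lysis may preserve complexes that formed normally in cells.

Lyse cells expressing full-length wild-type bait in 30 mM HEPES-KOH (pH 7.3), 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors, adding neither magnesium nor ATP. Bind for one hour at 4°C and wash three times in that buffer.

Evidence for chelation covers few helicases, so run two parallel samples. In one, replace EDTA with 5 mM magnesium acetate. In the other, supply magnesium plus ATP or its nonhydrolyzable analog AMP-PNP. Divide Argonaute signal by recovered bait and choose the best enrichment over the untagged control. For discovery, analyze samples both with and without nucleotide, since it recruits some partners and displaces others.

Copying the motif II E→Q mutation that traps Vasa complexes is an unreliable shortcut. In another helicase, it can weaken partner binding while still clamping RNA. Adopt it only if it beats wild type in the same test.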